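A Notch reporter is meant to show which cells are receiving a Notch signal. In the adult fly gut, the standard one marks strongly signalling daughter cells but misses weaker activity in stem cells, which another reporter detects. An assay suited to large responses can thus make modest ones seem nonexistent.

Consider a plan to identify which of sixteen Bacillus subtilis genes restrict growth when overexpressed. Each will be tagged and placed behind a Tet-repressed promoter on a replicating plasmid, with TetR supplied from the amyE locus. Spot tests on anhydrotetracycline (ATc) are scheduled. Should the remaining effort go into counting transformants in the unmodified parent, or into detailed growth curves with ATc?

Spots and curves share one input strength, and finer measurement cannot reveal a response whose threshold is never crossed. Potent genes, like the bright daughter cells, will register. Genes needing more protein may be dismissed, like the stem cells. Here, however, the shortfall would lie in the stimulus, so it is expression that must improve.

Choose the transformations. In mycobacteria, ATc can leave enough TetR repression to hide an inhibitor, even when inducer is raised or repressor lowered. The parent strain tests whether Bacillus behaves likewise. Introduce equal amounts of each plasmid into both hosts without ATc, and express yields relative to empty vector. Look for a collapse confined to the parent, taking the thousandfold drop typical of mycobacterial inhibitors as a provisional guide. Calibrate with a known inhibitor, and count genes that repeatedly test positive by either route.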